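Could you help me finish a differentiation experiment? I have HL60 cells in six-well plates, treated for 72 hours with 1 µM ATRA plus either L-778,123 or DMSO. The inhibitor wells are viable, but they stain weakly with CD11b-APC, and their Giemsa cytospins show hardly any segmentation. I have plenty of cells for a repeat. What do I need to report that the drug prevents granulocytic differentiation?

Ordinarily, staining backed by morphology would suffice, but continuous L-778,123 suppresses both in cells that are still differentiating. It inhibits prenylation, which probably disrupts marker delivery to the surface. Let transcripts decide.

Repeat with untreated, inhibitor-only, ATRA/DMSO and ATRA/inhibitor wells. At 72 hours, assay ITGAM, ITGB2 and JAML by RT-qPCR. Subtract the Ct of a verified stable reference from each target Ct, then subtract the untreated difference to obtain ΔΔCt. Fold induction is 2^(−ΔΔCt). A pattern resembling ATRA/DMSO, well above both controls lacking ATRA, means the program is running. Your claim holds only if induction also fails in viable cells.

For confirmation, wash both agents out of duplicate ATRA wells at 24 hours, and test CD11b and respiratory burst on Day 3 beside the unwashed wells. A one-day pulse suffices at 5 µM, but your dose is lower. If the washed DMSO wells do not differentiate, repeat with ATRA returned to both washed arms. Expect staining and burst to appear while the nuclei stay unsegmented.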